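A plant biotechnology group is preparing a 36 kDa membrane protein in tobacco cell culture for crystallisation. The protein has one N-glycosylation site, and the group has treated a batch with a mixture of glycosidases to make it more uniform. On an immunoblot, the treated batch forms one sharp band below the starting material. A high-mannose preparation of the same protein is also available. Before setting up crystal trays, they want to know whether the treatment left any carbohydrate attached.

The test follows from what each band contains. Let P be the polypeptide mass and G the mass of its high-mannose glycan, both in daltons.

The untreated protein weighs P + G. Endo H cuts between the two innermost GlcNAc residues, giving P + 203. PNGase F detaches the whole glycan and converts asparagine to aspartate, giving about P + 1. The successive differences are therefore roughly 1–1.7 kDa and 0.2 kDa.

If position reflected mass alone, the second difference, 203/36,000 or about 0.6%, would seem negligible. Position also reflects detergent binding, conformation and charge, possibly including the new aspartate. Consequently, the Endo H product of a membrane protein this size can lie visibly above the PNGase F product. Evidence for the effect is sparse and its size cannot be calculated, so it has to be measured. Since the two products carry one sugar and none, they are exactly the pair needed.

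It follows that the group should divide the high-mannose preparation in three, leaving one part alone and exhaustively digesting the others with one enzyme each. If heat aggregates the protein, they can denature it in 1% SDS at room temperature. Nonionic detergent must precede PNGase F to relieve inhibition by SDS.

Small offsets are readable only between close, slender bands of similar intensity. The digests therefore go side by side, with the treated batch on the other side of the PNGase F lane.

Call the distance between the digests d. If d is not reproducibly above zero, matching the PNGase F band cannot exclude a remaining sugar. If it is, a match supports complete removal, and a small upward offset suggests residual carbohydrate.

Finally, they should expose the batch itself to PNGase F. A shift implies N-glycan, but the converse fails: the change may be unresolved, and both lone GlcNAc and the core α1,3-fucosylated glycans common in plants resist the enzyme. Identifying a remnant takes mass spectrometry or NMR.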